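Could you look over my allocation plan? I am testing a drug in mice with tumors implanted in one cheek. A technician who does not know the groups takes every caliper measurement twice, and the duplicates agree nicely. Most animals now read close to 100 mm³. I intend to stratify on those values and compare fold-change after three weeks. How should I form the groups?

Form them from imaged volumes. Calipers include normal cheek muscle, so a mouse reading 100 mm³ may have almost no tumor. Blinding and duplication leave that bias intact, making your strata unreliable and your fold-changes too small.

Take CT scans, automatically register each head to its mirror image, and subtract the healthy side. Enroll mice well above the detection floor and rescan error, randomize within volume blocks, and calculate ratios only between scans. If imaging is unavailable, randomize on a fixed day after implantation, compare later absolute volumes, and abandon fold-change.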